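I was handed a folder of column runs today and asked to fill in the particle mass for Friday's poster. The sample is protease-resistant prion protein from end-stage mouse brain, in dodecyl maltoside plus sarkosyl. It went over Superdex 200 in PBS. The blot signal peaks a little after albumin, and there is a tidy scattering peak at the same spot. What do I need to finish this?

I need a column-independent measurement. With no detergent in the PBS, large prions may cling to the resin until micelles release them near albumin, and micelles could dominate the scattering too. End-stage particles are usually hundreds of kilodaltons to megadaltons, though early-infection or freshly amplified ones can be small. Labs disagree, so I must check ours.

I'll sediment load and peak through velocity gradients, with and without detergent, beside monomer and size standards, matching sample density to the top. Small oligomers stay high. If ours sink, I'll report the sedimentation bound. Meanwhile, the poster says "size undetermined".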